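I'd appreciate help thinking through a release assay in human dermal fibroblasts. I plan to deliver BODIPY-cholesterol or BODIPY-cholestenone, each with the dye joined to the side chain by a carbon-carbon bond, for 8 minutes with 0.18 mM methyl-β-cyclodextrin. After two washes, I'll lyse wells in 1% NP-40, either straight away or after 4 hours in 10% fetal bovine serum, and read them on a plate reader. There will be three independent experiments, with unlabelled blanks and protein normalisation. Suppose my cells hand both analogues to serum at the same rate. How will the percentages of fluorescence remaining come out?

Let's imagine that we get a misleading pair of percentages despite good blanks and protein values, and work backwards. The reader counts BODIPY regardless of what it is attached to, so our controls would miss breakdown of a probe into fluorescent products that leave at a different rate. To matter, that would have to affect a sizeable fraction of one probe within four hours. Here the dye is held by a carbon-carbon bond, which esterases cannot cut, the fluorophore is stable under culture conditions, and dermal fibroblasts have little capacity to cleave sterol side chains or degrade the rings. Some BODIPY-cholesterol may be esterified, but it stays fluorescent, and any resulting retention is already part of the release rate we are assuming to be equal. Breakdown is therefore an unlikely source of error.

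Going back another step, we might load more of one analogue, or find that one is brighter. Dividing each four-hour reading by that analogue's own starting value cancels both differences. Self-quenching in the cells could spoil that ratio, but we read after dispersing the probes in 1% NP-40, where micelles should greatly outnumber dye molecules.

Finally, probe stuck to the plastic could enter the lysate and look like cellular signal, which unlabelled blanks would miss. It would have to be a substantial share of the total and differ between analogues. With a short, cyclodextrin-solubilised pulse onto a cell layer and two washes, we would expect a minor contribution.

So we should see about the same percentage remaining for both analogues, each below its starting 100%, even if their raw fluorescence differs. We calculate it as blank-subtracted fluorescence per unit protein at four hours, divided by the matching value at time zero. The common percentage depends on the actual release rate.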